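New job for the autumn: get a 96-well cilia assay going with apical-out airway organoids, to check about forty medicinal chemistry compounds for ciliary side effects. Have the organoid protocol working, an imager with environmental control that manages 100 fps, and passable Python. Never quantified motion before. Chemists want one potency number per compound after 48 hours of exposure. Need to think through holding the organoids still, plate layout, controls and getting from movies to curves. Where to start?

I'll start with one pilot plate and use the fraction of organoids still beating as the potency readout. Frequency comes second, because it misses organoids that have stopped.

I'll expose in suspension in low-attachment plates, since prolonged matrix embedding can reverse polarity. For imaging, I'll settle 30 to 50 organoids per flat-bottomed well and equilibrate at 37 °C. If they spin, I'll try Cell-Tak or brief Matrigel embedding just before recording. Failing that, rotation itself can be scored.

Eight threefold concentrations from 30 µM, at a constant 0.1 to 0.3% DMSO, fit six compounds into the inner 60 wells. That leaves six wells for vehicle, three for benzalkonium chloride at 0.01% and three for fixed organoids to set the noise floor. Forty compounds means seven plates per run, repeated with three batches.

I'll record 512 frames at 100 fps with a 10x or 20x objective. In Python, I'll segment each organoid, register it, and run scipy.signal.welch on pixels in a ring around its edge, scoring peaks between 2 and 30 Hz against the fixed controls.

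CellTiter-Glo 3D on the filmed wells will flag plain toxicity. Dying tissue may still score as beating and flatten the curve, so I'll report wells with low ATP and visible disintegration as cytotoxic and omit them from all motion fits. Whether organoids give such false signals is uncertain, so I'll check the pilot's benzalkonium movies and set the viability cutoff then.

The remaining well-level fractions go into a four-parameter logistic fit, giving an IC50 with a confidence interval, or "above 30 µM" for inactive compounds. If too few concentrations remain, I'll report the highest no-effect and lowest effect concentrations. Before screening, I want the pilot's Z′ near 0.5 or better.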